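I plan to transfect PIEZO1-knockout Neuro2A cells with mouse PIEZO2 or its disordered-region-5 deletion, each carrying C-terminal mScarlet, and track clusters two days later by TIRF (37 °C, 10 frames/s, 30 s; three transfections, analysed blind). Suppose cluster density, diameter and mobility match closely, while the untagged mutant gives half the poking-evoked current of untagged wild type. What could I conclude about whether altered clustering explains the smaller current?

Altered clustering, at the scale TIRF resolves, is unlikely to explain the smaller current. A change in cluster number, size or movement large enough to halve it should be apparent across three blinded transfections. Could mScarlet hide a difference between the untagged channels? It would have to mask the deletion's effect specifically, which is unlikely for a monomeric tag placed identically on both. The conclusion does not extend to packing within clusters, because diameters below roughly 250 nm look alike, although spot brightness in the same movies can compare channel content. With similar brightness, the leading explanation is that the deletion changes channel gating or how force reaches the channel.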